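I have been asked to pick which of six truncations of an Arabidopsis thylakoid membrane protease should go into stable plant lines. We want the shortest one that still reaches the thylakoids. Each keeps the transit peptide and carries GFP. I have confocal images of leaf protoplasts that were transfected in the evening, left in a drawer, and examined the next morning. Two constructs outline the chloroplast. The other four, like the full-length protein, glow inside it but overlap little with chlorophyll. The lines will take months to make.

The full-length protein bothers me. It should follow chlorophyll, so I cannot rank truncations from these images. Those cells spent the night in darkness, where import continues but thylakoid delivery can stall. A competent construct and a defective one could both sit in the stroma. I need a repeat with light after transfection.

I will raise donors on a reversed cycle of 12 hours light and 12 hours dark, so the overnight incubation falls in their day and more cells stay healthy. Each fusion gets a co-transfected inner envelope marker, since poor chlorophyll overlap could mean either envelope or stroma. After washing, I will divide each sample in W5 solution between two plates and hold them at 22 °C for 12 hours, one lit and one dark. There is no established best intensity, so I will use our growth light. A soluble stromal marker gets both treatments too.

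For about 16 cells per condition, I will unmix GFP from chlorophyll and calculate its Pearson correlation with chlorophyll and with the envelope marker. Against chlorophyll, I expect around zero for stroma and 0.7 for thylakoids. Envelope proteins should follow their marker much more closely.

If any cells from the drawer are still healthy, I can give them five hours of light, adding cycloheximide at the start to ask whether existing protein moves. That rescue is less well documented, so it is only a preview.

The light requirement itself rests on one overexpressed protein and its truncations, so my plates must decide for this protease. If it shifts onto chlorophyll while the stromal marker stays distinct, I will choose the shortest construct that does likewise in light. If the plates agree, either will serve. The dark plates also show which segments allow release from the envelope, although release does not guarantee delivery. Before claiming insertion, I will need biochemistry.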